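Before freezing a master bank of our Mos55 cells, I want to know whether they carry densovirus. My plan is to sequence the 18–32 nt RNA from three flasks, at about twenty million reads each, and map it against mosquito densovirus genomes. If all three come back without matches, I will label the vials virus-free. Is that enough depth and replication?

Viral small RNA reads arise when cells process viral transcripts into short pieces, which the library captures and your software recognises. They are an indirect sign of infection. A Mos55 stock can give none while testing positive for densovirus by RT-PCR, even though another stock of the line gives many. Three flasks from one stock could all share that blind spot, so replication will not settle the question.

Test the culture you will freeze. Divide its RNA into untreated, DNase I-treated and RNase A-treated portions, since viral DNA can accompany the RNA. Make random-primed cDNA and amplify two viral regions plus a host gene. Run a known positive, a reaction without template and controls without reverse transcriptase. The two viral targets should agree. Products that withstand DNase and need reverse transcriptase indicate transcripts, while those that withstand RNase indicate DNA.

Until then, the bank's status is undetermined. Label a confirmed positive as infected, and write "densovirus not detected" on the vials only after a negative test with working controls.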